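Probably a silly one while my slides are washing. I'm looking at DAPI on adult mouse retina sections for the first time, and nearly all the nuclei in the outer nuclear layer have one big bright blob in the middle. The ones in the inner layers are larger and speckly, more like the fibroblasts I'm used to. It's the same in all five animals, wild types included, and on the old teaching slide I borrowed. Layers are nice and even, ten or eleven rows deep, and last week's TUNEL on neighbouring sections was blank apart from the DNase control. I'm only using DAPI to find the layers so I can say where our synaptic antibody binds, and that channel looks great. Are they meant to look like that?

Yes, that's exactly how adult mouse rod nuclei should look. Rods pack their heterochromatin into one central mass, which DAPI stains brightly, with the euchromatin in a thin shell around it. This is called inverted nuclear architecture. It is typical of nocturnal mammals and is thought to reduce light scattering through the retina. The inner retinal cells keep the conventional speckled arrangement you know from fibroblasts.

Rods make up about 97% of mouse photoreceptors, hence nearly all the nuclei looking that way. The few larger ones with two or three clumps near the outer edge of the layer are cones. Ten or eleven rows is a healthy thickness too, so carry on with your staining.

The difference is handy for orientation, as the outer plexiform layer is the gap between the blobs and the speckled nuclei, and the inner plexiform layer is the wider gap beyond. If the rods saturate your images, just shorten the DAPI exposure.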